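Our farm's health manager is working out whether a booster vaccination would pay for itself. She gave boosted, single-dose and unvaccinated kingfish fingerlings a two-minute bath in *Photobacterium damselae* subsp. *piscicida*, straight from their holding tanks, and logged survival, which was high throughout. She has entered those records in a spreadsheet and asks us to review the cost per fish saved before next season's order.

These records cannot price the booster. Undamaged kingfish mostly survive short baths, even at 10⁷ CFU/mL, leaving little protection to measure, and changing the dose is unlikely to fix that. Repeat with an ethically approved 1–2 mm tail cut under anesthesia before dipping, so that deaths follow dose. Evidence is sparse, so first confirm a concentration that kills 60–80% of cut, unvaccinated fish. House the marked groups together, since spread to uninjured fish is rare. Then compare 100 × (1 − vaccinated mortality/control mortality) between schedules before costing, remembering that cutting bypasses skin defenses.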